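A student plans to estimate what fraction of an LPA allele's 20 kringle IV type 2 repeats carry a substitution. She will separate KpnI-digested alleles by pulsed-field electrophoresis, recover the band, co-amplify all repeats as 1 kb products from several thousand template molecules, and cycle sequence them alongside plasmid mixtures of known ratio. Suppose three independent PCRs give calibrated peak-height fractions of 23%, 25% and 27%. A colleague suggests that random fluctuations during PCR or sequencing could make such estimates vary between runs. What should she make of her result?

With 20 repeats, each variant copy adds five percentage points, so the question is whether any error approaches that size.

Random fluctuation matters most when PCR starts from very few molecules. For roughly 3,000 templates with 25% carrying the variant, the sampling standard deviation is about 0.8 percentage points, and uneven copying in early cycles adds somewhat less. Cycle sequencing then samples an enormous number of products linearly, contributing mainly peak-measurement noise. The three independent PCRs capture all these effects and show a standard deviation of two points. The colleague's mechanism is real, but its measured size is less than half a copy per run.

A shared bias would not appear in that scatter, so the calibration deserves separate thought. Unequal dye-terminator incorporation depends on the base and its local sequence, and should cancel against plasmids carrying the same two sequences. Plasmids and gel-recovered DNA differ in topology and purity, but those differences affect variant and normal templates alike within each reaction and leave their ratio intact. A primer-site mismatch linked to the variant in genomic repeats would not cancel. However, making four copies look like five would require about a 1.3-fold overall amplification advantage, and nothing here suggests one when the primers amplify all repeats. A single internal substitution in equal-length products should have little effect.

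She should report that about 25% of the repeats carry the substitution, most likely five of the 20. The standard error is about 1.2 points, giving a 95% interval of roughly 20 to 30% from three runs. Four or six copies are at the margins of that interval, while every individual run rounds to five.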